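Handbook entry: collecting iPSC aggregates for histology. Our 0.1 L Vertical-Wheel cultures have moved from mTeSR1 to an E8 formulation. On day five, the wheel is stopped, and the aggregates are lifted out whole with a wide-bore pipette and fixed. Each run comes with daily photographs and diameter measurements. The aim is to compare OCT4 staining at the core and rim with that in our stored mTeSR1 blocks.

A new medium calls for a recovery check when aggregates are stirred in enzyme to make single cells. That treatment can destroy a third to two thirds of the cells, possibly through shear, while the survivors show good viability. These aggregates go into fixative whole, so the usual collection applies.

1. Let the aggregates settle completely, because small ones sink last and are easily left out.
2. Transfer them promptly and rinse gently in PBS, because a packed pile runs short of oxygen and residual medium protein consumes fixative.
3. Fix and embed them as the reference blocks were prepared, since processing affects antibody binding.
4. Choose central sections from aggregates of similar diameter, because a glancing cut makes rim cells look like core cells.
5. Stain both groups together, with a control lacking primary antibody, to limit batch differences and reveal background.
6. Divide OCT4-positive nuclei by total nuclei for core and rim separately. Summarize by vessel, because aggregates grown together are not independent replicates.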